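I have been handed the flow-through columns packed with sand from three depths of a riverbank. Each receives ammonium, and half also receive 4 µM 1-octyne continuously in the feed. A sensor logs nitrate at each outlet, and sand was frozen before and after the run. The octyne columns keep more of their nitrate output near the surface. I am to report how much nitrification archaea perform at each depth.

Continuous dosing does not tell me that the bacteria stopped. They can stay active in sediment despite replenished octyne, and weaker inhibition near the surface would give this same profile. I will first measure bacterial amoA in the frozen sand by qPCR. Growth alongside nitrate production under octyne indicates escape. In that case, I will fit nitrate and gene counts across treatments, allowing for flow, to estimate surviving bacterial activity separately at each depth. Until then, my octyne-to-control ratios are only upper bounds on the archaeal share.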